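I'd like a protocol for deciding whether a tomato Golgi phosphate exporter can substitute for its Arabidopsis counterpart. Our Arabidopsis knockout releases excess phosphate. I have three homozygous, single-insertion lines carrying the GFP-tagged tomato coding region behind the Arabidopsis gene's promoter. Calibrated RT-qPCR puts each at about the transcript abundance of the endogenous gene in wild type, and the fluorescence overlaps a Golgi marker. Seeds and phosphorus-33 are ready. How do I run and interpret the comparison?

A standard complementation assay on these lines will answer your question. Efflux becomes ambiguous when a Golgi transporter is heavily overproduced, because some can reach the cell surface and probably export solute there, making an active protein resemble the knockout. Your lines already express at the endogenous level, so you can read their efflux in the usual way.

1. Grow the three lines, wild type and the knockout together on the same medium. Prepare several replicate pools of equally aged seedlings for each genotype.
2. Incubate each pool with labeled phosphate for roughly two hours, staggering the starts so that all receive equal loading time.
3. Rinse in ice-cold medium to remove external label, treating every pool alike.
4. Transfer to medium with unlabeled phosphate at growth temperature. Withdraw aliquots at fixed times, then extract and count the seedlings.
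5. Subtract background and correct for aliquot volume and label removed by earlier sampling. Calculate M / (M + T), where M is the total released and T is what remains in the tissue. This allows for differences in how much label each pool took up.
6. Repeat on separate days. Confirm that the knockout clearly exceeds wild type, then estimate each line's difference from both controls with confidence intervals. Treat pools as the replicates, and keep the three lines separate.

If the lines return to wild-type efflux, conclude that the tomato fusion substitutes for the Arabidopsis protein in this assay. Consistently intermediate values indicate partial complementation. If they stay at the knockout level, report that this construct does not complement. An untagged version would then tell you whether the tag or the tomato protein is responsible. You can start with the seeds you have.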